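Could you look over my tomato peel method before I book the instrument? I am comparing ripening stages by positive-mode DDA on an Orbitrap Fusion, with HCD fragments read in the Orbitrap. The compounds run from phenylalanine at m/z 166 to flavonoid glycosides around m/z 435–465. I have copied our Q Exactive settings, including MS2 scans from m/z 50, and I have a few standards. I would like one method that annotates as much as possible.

Scanning from m/z 50 is customary because it keeps small diagnostic ions, but on a Fusion it can cost you the large ones. Fragments above roughly five times the first mass are poorly detected. Your useful range would end near 250, below the aglycone ions that reveal sugar losses.

Fix the first mass at 85 instead, which extends that range to about 425. If you need heavier ions, try a start near their m/z divided by five. To recover amino acid fragments at 70, 72 and 84, add and validate an injection starting at 50 for precursors below 250.

The ratio rests on little evidence, and other labs report mixed results, so check it before running the peel. Acquire light, middle and heavy standards from 50, 70, 85 and 100, with collision energy and ion filling unchanged. Compare absolute intensities of the large fragments and remaining precursor, and keep the lowest start that preserves what you need. Tune collision energy afterwards, then inspect the glycosides' library matches separately, since phenylalanine could look fine either way.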